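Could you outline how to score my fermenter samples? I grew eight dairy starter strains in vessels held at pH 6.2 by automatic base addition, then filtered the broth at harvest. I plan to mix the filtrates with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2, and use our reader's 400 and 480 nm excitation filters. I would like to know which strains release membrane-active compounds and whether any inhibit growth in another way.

A pHluorin2 ratio tracks cytoplasmic pH as long as both excitation peaks are present, and cells permeabilized at pH 6.2 keep both. The peaks can disappear when lactate-rich broth is added at around pH 4 to 4.5, which is why such samples need neutralizing and a trough check at 440 nm. Your vessels were held at 6.2, so the filtrates already match the assay. They will contain lactate, but its rapid killing effect depends on low pH. Go ahead with the filtrates as they are and the usual ratio.

1. Set up sterile medium as the intact control and 10 µg/mL nisin as the fully permeabilized control. Add filtrates from a known producer and a non-producer grown under the same pH control.
2. Combine each sample with an equal volume of sensor suspension in replicate wells, and wait 30 minutes.
3. Measure emission at 520 nm through each excitation filter and calculate R = F400/F480. Nisin should give a clearly lower ratio than medium, because the cytoplasm of damaged cells falls to the pH of the buffer.
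4. Convert each ratio to percent intact using 100 × (R − Rnisin)/(Rmedium − Rnisin). A score of 50% or less is a reasonable definition of a hit. For nisin, an intermediate score reflects a mixture of intact and fully permeabilized cells, although other compounds may behave differently.
5. To answer your growth question, add an equal volume of rich broth to those wells. Compare the rise in absorbance at 600 nm over four hours with untreated and antibiotic-treated cells. Poor growth after a normal ratio points to an inhibitor that spares the membrane.
6. Repeat the hits with fresh filtrate from another run at pH 6.2.

Report the remaining strains as showing no activity against this sensor at this dose under your fermentation conditions. They could still be active against another organism or after growth in another medium.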